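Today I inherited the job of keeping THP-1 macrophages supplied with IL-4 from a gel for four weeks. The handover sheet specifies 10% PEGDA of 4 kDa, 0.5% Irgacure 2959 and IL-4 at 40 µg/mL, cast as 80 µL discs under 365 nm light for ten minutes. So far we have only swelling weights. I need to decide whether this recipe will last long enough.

My first instinct is to worry about fast leakage, but the larger danger is that almost nothing detectable comes out. Radicals probably damage or anchor enough protein during curing to exhaust such a dilute load. Practising with concentrated lysozyme would hide that.

I will therefore cure empty discs with oxygen excluded. To hold back the positively charged IL-4, I will include 5% 3-sulfopropyl acrylate potassium salt. The discs then need five days in PBS at 37 °C, sterilisation and three rinses. Only then does each meet IL-4, as 400 µL at 2 µg/mL for 24 hours at 37 °C.

That offers 800 ng. Subtracting what remains in the soak and rinses, corrected with a gel-free tube, gives me uptake. I will collect into 1.6 mL of medium with serum, replace it fully each time, and divide the summed released mass by uptake.

An ELISA cannot establish activity, so my cells will receive week-four samples alongside matched fresh IL-4 and medium from unloaded discs.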